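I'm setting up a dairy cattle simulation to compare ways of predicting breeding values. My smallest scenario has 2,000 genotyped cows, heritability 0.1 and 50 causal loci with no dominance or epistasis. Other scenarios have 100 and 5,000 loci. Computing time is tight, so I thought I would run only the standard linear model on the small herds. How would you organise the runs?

Run a tuned random forest beside GBLUP in those small herds. Your 50-locus scenario is where it is likeliest to win, and few cows and low heritability favour it. Trees home in on large QTL even when effects simply add, whereas GBLUP gives all markers identical prior variance.

Keep all three locus counts, because they largely determine the winner: forests weaken as loci increase, while GBLUP holds steady. Reserve one replicate for tuning, then compare later-generation correlations with true values on 20 matched replicates. Report standard errors, as margins are modest and support comes from one design.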